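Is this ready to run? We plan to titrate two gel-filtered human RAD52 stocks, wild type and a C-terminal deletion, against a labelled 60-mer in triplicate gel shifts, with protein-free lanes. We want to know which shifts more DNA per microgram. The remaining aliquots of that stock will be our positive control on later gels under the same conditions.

Ranking two versions of a self-assembling protein does raise a question, because their activity can reflect the mix of structures in each tube. RAD52 can contain open rings and weaker-binding closed rings, and C-terminal deletions can increase the closed share. Labs differ on this, so anyone assigning a function to the missing residues should check by cation exchange and electron microscopy, then compare like forms.

That error requires a claim about residues, however, and you are only choosing a stock. Whatever mixture you titrate is the mixture you will later use, so any effect of ring form properly belongs in your answer. Run the gels as planned and keep the stock that shifts more DNA.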